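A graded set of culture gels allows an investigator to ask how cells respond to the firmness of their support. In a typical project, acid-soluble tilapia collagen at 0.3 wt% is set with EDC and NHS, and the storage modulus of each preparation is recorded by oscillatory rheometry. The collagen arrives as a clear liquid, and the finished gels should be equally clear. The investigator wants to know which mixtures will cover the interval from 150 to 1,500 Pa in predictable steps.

The collagen here is still dissolved when it meets the crosslinker. Fibril formation is suppressed under these conditions, so chemical crosslinks supply the stiffness and the reagent proportions govern the result. Borrowing an NHS:EDC molar ratio of 0.5 or 1 from scaffold protocols gives a nonlinear response that is awkward to tune.

Hold the ratio at 0.1 and vary final EDC from 22 to 100 mM, so that NHS runs from 2.2 to 10 mM. The modulus climbs steadily, about tenfold, through the desired interval. Further reagent brings a plateau with no decline, whereas 10 mM EDC leaves only a thin, unstable layer.

Keep the collagen at pH 3, since neutralization invites turbidity. Blend it on ice with the reagents dissolved in salt water, using equal NaCl throughout. Pour at once, leave overnight at 25 °C, and rinse in six changes of PBS lasting 40 minutes each.

Evidence for these doses is limited to one collagen at one concentration. Calibrate each lot at 22, 50 and 100 mM, and interpolate within each segment, because the upper one is shallower.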